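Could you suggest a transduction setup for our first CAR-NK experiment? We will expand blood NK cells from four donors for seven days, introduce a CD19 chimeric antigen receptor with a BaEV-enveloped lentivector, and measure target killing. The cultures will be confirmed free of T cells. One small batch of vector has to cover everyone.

Stray T cells are the usual concern in a killing assay, but your purity check covers that. What constrains you is that a few particles must find and enter cells through a liquid. In such a step the liquid can limit the yield, conceivably because encounters end too soon, and a recipe developed for feeding cells needn't suit it.

For BaEV vector and NK cells, standard medium is too thin, so defaulting to it would cost you most of your attainable CAR-positive cells. Expect roughly five times as many at 3 centipoise (cP), with no detectable harm to killing.

Keep that envelope, since the gain seems to rely on its abundant receptors. Calibrate a 3% methylcellulose stock at 37°C and dilute it to a final 3 cP, counting the liquid added with cells and vector. Higher viscosities work less well. Incubate 100,000 cells in 200 µL with 100 U/mL IL-2 for 24 hours, omitting commercial enhancers, which won't improve on this. Then wash, and measure CAR expression about nine days after transduction.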